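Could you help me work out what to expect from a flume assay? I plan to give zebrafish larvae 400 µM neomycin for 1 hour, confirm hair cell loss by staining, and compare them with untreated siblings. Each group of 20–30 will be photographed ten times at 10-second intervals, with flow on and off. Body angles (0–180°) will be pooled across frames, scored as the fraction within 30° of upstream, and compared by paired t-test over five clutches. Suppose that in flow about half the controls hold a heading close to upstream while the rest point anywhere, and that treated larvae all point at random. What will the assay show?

Following the signal from fish to score, neomycin removes lateral line hair cells, and staining confirms that loss. Larvae could still orient by sight or touch, but your assumption of random headings excludes that here. Each heading then becomes an angle from upstream, which discards left versus right but keeps the information you need. Pooling frames loses individual identity, and successive frames are correlated, but reducing each group to one value per clutch prevents this from inflating your sample size.

The last step discards everything except whether an angle falls below 30°. Could that cutoff create or hide an effect? It could if treatment merely broadened or shifted a peak near the boundary. Here an upstream peak disappears altogether, so any reasonable window detects it. With a 20° or 45° window that contains the peak, the gap would be about 44 or 38 percentage points.

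Expect treated larvae in flow to score about 30/180, or 17%, and controls about 0.5 + 0.5 × 1/6, or 58%. Both should sit near 17% with flow off. That gap of about 42 points is well above the sampling noise, roughly 10 points per group even from one frame, so five clutches should show a clear, significant loss of rheotaxis after neomycin.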